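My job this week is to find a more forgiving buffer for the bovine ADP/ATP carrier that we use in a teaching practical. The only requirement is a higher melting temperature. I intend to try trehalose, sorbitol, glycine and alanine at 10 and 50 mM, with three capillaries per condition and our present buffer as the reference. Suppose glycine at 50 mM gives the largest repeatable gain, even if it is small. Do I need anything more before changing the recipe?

It would be no surprise to see glycine help a nucleotide carrier. Both it and alanine stabilize members of this family at these concentrations without being their substrates. That becomes a trap when a small rise is used to say what a protein recognizes. If I were hunting for a substrate, I would have to run the same compounds on several unrelated carriers and look for a response that set mine apart.

What am I actually claiming, though? Only that this protein melts at a higher temperature in the new buffer than in the old one. My planned comparison measures exactly that. Should glycine help every other carrier in the freezer equally, it would be just as useful to the class, so there is no reason to prepare any of them.

I will hold pH, detergent, lipid and protein concentration constant, average the three capillaries, and subtract the mean for our present buffer. If 50 mM glycine gives the best gain and clears the replicate scatter, it goes into the recipe.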